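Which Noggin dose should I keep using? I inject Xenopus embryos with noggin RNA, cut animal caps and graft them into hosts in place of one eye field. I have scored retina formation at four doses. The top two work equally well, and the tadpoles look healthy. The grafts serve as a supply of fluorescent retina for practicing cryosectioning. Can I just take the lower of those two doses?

Your grafts are sectioning material, so no conclusion depends on which pathway produced them. Yes, take the lowest dose on the plateau, and confirm in your next batch that the hosts stay healthy and the labeled tissue forms layered retina.

Choosing by yield causes trouble when someone credits the outcome to BMP alone. Noggin can also lower Activin/Nodal signaling, and truncated type II BMP receptor can do so before BMP is fully blocked. That person would need to titrate against phospho-Smad1/5/8 and phospho-Smad2, stay below the dose where Smad2 activity falls, and accept that a selective dose might not exist. For you, inhibiting both is useful because it encourages frog caps to become retina. Those blots would not change your choice.

Experience varies among labs, so let your own sections confirm the yield. Also, keep this recipe to frog caps. Continuous dual blockade can reduce eye-field expression in adherent human embryonic stem cells, so another system would need testing with and without Activin/Nodal inhibition.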